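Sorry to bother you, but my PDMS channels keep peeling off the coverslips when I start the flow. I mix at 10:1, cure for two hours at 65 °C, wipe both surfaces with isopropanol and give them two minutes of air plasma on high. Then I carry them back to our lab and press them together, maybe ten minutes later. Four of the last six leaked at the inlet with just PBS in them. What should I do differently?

My best bet is too much plasma followed by too long a wait. Try 30 seconds and join the pieces right beside the machine, within a minute. Your mixing ratio and cure are fine.

These are the causes I'd address, in order:

1. The surfaces are poorly activated when they meet. Two minutes on high can leave a brittle, weakly bonding skin, and activation fades during the walk. Start with 30 seconds on medium, bonding faces up. After contact, press lightly, bake at 65 to 80 °C for 30 to 60 minutes, and don't reposition the pieces.
2. Wiping may leave lint or solvent. Wash the coverslips with detergent, rinse with water and isopropanol, and dry them thoroughly on a hot plate. Punch the ports first, then clean the PDMS with Scotch Magic tape.
3. The inlet is being pried open. Leave 3 to 5 mm of flat PDMS around each port, trim any raised edges, and stop the connector short of the glass. Tape the tubing down so it can't act as a lever.
4. Pressure is spiking. Check for a leftover punch core or blocked outlet, and ramp up from a few microliters per minute. Priming by hand with a small syringe can easily burst a bond.

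Before risking more devices, bond scraps after 15, 30 and 60 seconds of plasma, bake them and try peeling them off. A good bond tears and leaves PDMS on the glass. If scraps hold but devices leak, look at the inlet and pressure. If they all peel cleanly, put a water drop on freshly treated spare glass. It should spread flat, and beading points to dirty glass or a plasma problem, such as poor vacuum or oil in the chamber.

If bonding remains unreliable, try an oxygen plasma system or gently clamp the device between acrylic plates. Uncured PDMS painted around the inlet and baked can rescue a small leak at low pressure.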